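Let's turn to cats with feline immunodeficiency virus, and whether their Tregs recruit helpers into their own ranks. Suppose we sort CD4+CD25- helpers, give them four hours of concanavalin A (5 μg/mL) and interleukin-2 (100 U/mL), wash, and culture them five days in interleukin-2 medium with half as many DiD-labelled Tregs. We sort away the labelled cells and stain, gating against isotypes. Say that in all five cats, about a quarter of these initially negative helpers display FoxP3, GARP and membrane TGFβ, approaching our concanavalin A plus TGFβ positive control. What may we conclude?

The natural reading is that the Tregs have induced a regulatory phenotype in some of the helpers. Before accepting it, we should ask whether we are merely counting original Tregs that slipped through the second sort. They made up a third of the starting culture, so to supply a quarter of the unlabelled cells they would have to lose their dye wholesale. DiD is stable in membranes, and Tregs are unlikely to divide often enough in five days to erase a bright label. Sorting errors of a few percent also fall well short. Most of these cells really were helpers.

But did the Tregs change them? Our helpers also received a mitogen and five days of interleukin-2, and activation alone can raise FoxP3 in conventional T cells. Isotype gates cannot exclude this, since they only estimate nonspecific staining. Had we measured FoxP3 alone, we would be stuck. However, activation-induced FoxP3 tends to be low and transient, and surface GARP with bound TGFβ is much more characteristic of regulatory cells. We see all three, five days after a brief stimulus, at frequencies approaching those obtained by deliberately supplying TGFβ. Activation alone is the less likely explanation, and helpers cultured without Tregs would tell us how much background to subtract.

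We may conclude that about a quarter of the recovered helpers have acquired a Treg-like phenotype, most probably through their time with Tregs. Whether these recruits also suppress is our next experiment.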